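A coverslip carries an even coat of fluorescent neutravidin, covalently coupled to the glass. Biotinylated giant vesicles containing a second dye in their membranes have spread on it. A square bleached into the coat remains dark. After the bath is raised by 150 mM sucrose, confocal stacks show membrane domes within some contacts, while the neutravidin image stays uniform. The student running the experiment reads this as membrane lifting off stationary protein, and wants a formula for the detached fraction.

The protein image arises from dye on neutravidin, so its background-subtracted intensity is I = qc, where c is protein surface density and q is brightness per molecule. Lateral redistribution obeys ∂c/∂t = −∇·(cv), where v is the protein's drift velocity.

When bonds are anchored in lipids at both ends, absent bleaching recovery does not establish that v remains zero. Blisters stretch such bonds and drive them much harder than thermal motion does, sweeping them aside and leaving dark holes.

Here, however, the neutravidin is covalently attached to glass. It has no fluid anchor to slide on, so v = 0 under load as well. It follows that ∂c/∂t = 0, and I stays uniform whether or not the membrane above remains bound. The student's reading is right.

Detachment therefore comes from the membrane channel in the ordinary way. Outline the whole contact to obtain its area A, then outline the base of each dome to obtain areas a₁, a₂ and so on. The detached fraction is f = (a₁ + a₂ + …)/A, with every area taken from the same stack.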